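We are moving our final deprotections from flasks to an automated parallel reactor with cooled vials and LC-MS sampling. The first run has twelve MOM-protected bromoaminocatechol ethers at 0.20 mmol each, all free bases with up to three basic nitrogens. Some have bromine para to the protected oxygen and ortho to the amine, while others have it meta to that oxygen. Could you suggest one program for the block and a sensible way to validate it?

Build the program around HBr, and validate it on the para isomers. A meta isomer may survive standard methanolic HCl while the para compounds lose bromine or exchange it for chlorine. Reversible bromination is the suspected cause, and a bromide counterion lets the released halogen regenerate the intended product.

Clear the lines of chloride residues and leave out electron-rich scavengers. Charge each vial with substrate and 2.0 mL of dry methanol, cool to −60 °C, and slowly dose 60 µL of acetyl bromide through compatible, dry tubing, with venting. Program 30 minutes cold and about 12 hours at room temperature. Check conversion, then evaporate under vacuum to collect the hydrobromides.

Have the software flag ions 78 below each ⁷⁹Br product ion (no halogen pattern) and 44 below (a 3:1 chlorine pair), since proton NMR can overlook the chloride. Assign salt weights from halide or elemental analysis.

These conditions have not been established across a series, so run small pilots and inspect every vial.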